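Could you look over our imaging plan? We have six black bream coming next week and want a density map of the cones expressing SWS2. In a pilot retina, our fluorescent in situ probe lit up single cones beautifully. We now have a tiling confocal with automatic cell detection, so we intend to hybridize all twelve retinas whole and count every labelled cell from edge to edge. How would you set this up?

Change how you allocate the eyes: hybridize one per fish, and simply fix the other. Hybridization appears to strip off photoreceptors in patches, which can lower densities and move peaks while the survivors label brightly. Even a complete scan cannot count cells that have washed away.

1. Mark the orientation of both eyes.
2. In the hybridized retina, compare fluorescence with transmitted light in every region. Confirm that SWS2 is confined to single cones and labels virtually all of them in intact patches.
3. If so, mount the unhybridized retina photoreceptor side up and count single cones by shape. Use an optical fractionator with about 200 systematic random sites, aiming for a coefficient of error below 0.1.
4. Divide counts by frame area in mm², and smooth with a Gaussian kernel matched to the grid spacing. This is your SWS2 map.

Evidence on the loss is limited, so measure your own shortfall by dividing labelled by morphological density in each region. If only some single cones express SWS2, map the label in several fish and report the densities as probable underestimates.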